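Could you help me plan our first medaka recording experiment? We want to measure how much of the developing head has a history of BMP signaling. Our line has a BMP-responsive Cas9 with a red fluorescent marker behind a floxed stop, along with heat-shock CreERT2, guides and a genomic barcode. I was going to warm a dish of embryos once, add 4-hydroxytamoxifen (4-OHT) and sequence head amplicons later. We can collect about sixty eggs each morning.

Build your pilot around many short heat pulses with 4-OHT present throughout. Each shock probably makes CreERT2 for only a short time, leaving most cells unable to record BMP. In zebrafish, expect one shock to edit around a fifth of barcodes, three scattered shocks to do little better, and dense pulsing to reach perhaps four fifths without noticeably harming survival.

The evidence is slim even in zebrafish, and pulse number, spacing and drug exposure have not been disentangled. Medaka develop more slowly and differ in heat tolerance and chorion, so adapt these zebrafish times and temperatures to your line.

1. At 8 hours post-fertilization, during gastrulation, warm embryos to 37°C for 35 minutes.
2. Keep them overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hours, load one barcode carrier per PCR tube in 100 µl of embryo medium containing 10 µM 4-OHT.
4. Switch off the thermocycler's heated lid and alternate 25 minutes at 37°C with 45 minutes at 28.5°C, 16 times. Replace the drug after the fourth repeat.
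5. Near 48 hours, transfer them to dishes of 10 µM 4-OHT for four hours at 28.5°C.
6. Rinse them and rear the red embryos, watching when fluorescence fades to estimate the recording window.

At the equivalent of zebrafish day three, check head amplicons for band shifts and sequence them. Run your single-shock plan on siblings, and cycle others without drug to confirm that they stay unedited. Track survival through hatching before expanding. To establish specificity, block BMP for the entire induction, because a short early block may have no effect. Tissue with little promoter activity should also show little editing.

Expect more deletions spanning several targets. Keep small products during cleanup and state how many barcodes cannot be mapped. Score barcodes as edited or unedited, since matching edits need not indicate shared ancestry.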